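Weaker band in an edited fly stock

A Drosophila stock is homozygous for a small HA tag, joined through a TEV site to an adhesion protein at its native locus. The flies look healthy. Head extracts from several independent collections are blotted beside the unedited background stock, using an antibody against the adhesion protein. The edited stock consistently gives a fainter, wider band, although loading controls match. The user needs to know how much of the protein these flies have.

Possible causes: The flies may have less protein, or the blot may detect the tagged form less well. A tag of only a few kilodaltons can smear a band enough to mimic a significant loss. Enlarging the densitometry box or choosing a distant epitope cannot establish equal detection, so compare the stocks with the tag removed.

What to do:

1. Select an antibody whose epitope stays on the protein after cleavage.
2. Homogenize fresh heads without SDS, heating or cysteine-alkylating inhibitors, since these disable TEV.
3. Halve each extract from both stocks. Give one half protease and the other buffer, and otherwise handle them alike.
4. Try a 1:50 mass ratio of TEV to protein for one hour at 30°C, at pH 8 with 1 mM DTT. Use more enzyme or time until HA is undetectable on the protein and a single band lies near the unedited position.
5. Denature after digestion and load all four conditions on the same gel. Integrate each full band region, smear included, and correct for loading.
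6. Compute R = mean edited signal / mean unedited signal for each treatment, with confidence intervals across independent collections.

Interpretation: Take abundance from the protease-treated R. A return to about one means the faint band was a detection artifact. A value that stays low despite complete cleavage points to a true reduction, which tags can also cause. Before this test, record only a weaker signal of unknown meaning.

Checks and limits: Protease must not alter the unedited stock's signal. Seek agreement from a second method, such as staining permeabilized brains with an antibody to the native protein. This advice rests on one tagged protein, and the mechanism is unknown, so test each stock separately. If the tag will not come off, rely on independent measurements.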